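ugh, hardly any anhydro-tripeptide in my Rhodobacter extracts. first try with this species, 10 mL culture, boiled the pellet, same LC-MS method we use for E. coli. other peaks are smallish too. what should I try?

My best bet is too little material, since your other peaks are small too. On top of that, wild-type cells usually turn over anhydro-tripeptide quickly, so the pool may be tiny even in a good extract. If your E. coli reference is an ampD mutant, it will have far more.

Next time, harvest 100 mL in mid-exponential phase and record the OD. Chill quickly, wash once in cold saline, and resuspend thoroughly in 1 mL of hot water. Boil for 15 minutes straight away, because enzymes can consume the intermediates while pellets wait. Spin hard, dry the supernatant and redissolve it in 50 to 100 µL of your starting mobile phase. Process E. coli alongside at matched biomass, and compare both against UDP-MurNAc-pentapeptide as a rough guide to recovery.

The next suspect is ion suppression from medium salts or other extracted material. You can check that today by mixing your existing extract 1:1 with a good E. coli extract and comparing it with the same E. coli extract mixed 1:1 with water. If the anhydro-tripeptide peak is much smaller in the mixture, clean up on graphitized carbon before concentrating. If both are weaker than you'd expect, look at the instrument or column. If both are fine, scale up as above.

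It is also possible that Rhodobacter holds a different intermediate. If you have full-scan data, look for singly protonated anhMurNAc-tripeptide at m/z 648.27, the tetrapeptide at 719.31, and their GlcNAc-bearing forms at 851.35 and 922.39, along with doubly charged ions and sodium adducts. A targeted E. coli method could miss some of these. If the tetrapeptide forms dominate, the wall they come from may simply have few tripeptide stems, which you can check in a muramidase digest of sacculi.

If the larger prep gives strong precursor peaks but still little anhydro-tripeptide, the pool is probably just low. In that case, switch to MRM for sensitivity, or delete the ampD homolog if you need the compound to accumulate.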